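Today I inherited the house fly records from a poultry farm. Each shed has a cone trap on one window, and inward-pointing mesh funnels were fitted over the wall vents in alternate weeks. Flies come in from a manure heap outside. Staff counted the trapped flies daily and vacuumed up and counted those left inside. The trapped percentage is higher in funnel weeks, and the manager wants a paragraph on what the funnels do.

Most people would write that funnels steer departing flies into the trap. But funnels might also admit fewer flies, and an emptier shed raises the percentage by itself.

I will first compare daily trap, shed and total counts, estimating funnel-to-open ratios with intervals. If trap catches rise and totals hold, I can suggest steering. If shed counts fall without a trap gain, I will report fewer flies indoors, possibly from reduced entry. The evidence comes from mosquito huts and is inconsistent between labs, so these sheds' own counts must decide.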